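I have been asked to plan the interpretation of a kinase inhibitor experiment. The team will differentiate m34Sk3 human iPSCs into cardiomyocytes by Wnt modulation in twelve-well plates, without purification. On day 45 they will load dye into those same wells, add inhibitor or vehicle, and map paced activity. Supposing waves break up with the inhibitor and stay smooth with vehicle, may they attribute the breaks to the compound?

Mixed cultures, day 45 and broken waves make me want to check the handling history. When cultures like these are dissociated and replated on day 21 or later, they form clusters and conduct slowly, with disordered waves or missed beats. Ten days of rest does not clear that up. If the team were building new sheets from month-old cells, I would have them replate by day 18 and finish the ageing in the recording dish.

But the dye goes into the wells where the cells were differentiated. Nothing is dissociated at any point after differentiation begins, and cultures left in place continue to conduct uniformly as they get older. Day 45 alone gives me no reason to expect breaks. There is no transfer to bring forward, and a pilot comparing replating days would answer nothing about this experiment.

What it needs, then, is an ordinary controlled drug test. I will assign wells from each differentiation at random to inhibitor or vehicle, keeping solvent concentration, dye loading, temperature and exposure time equal. We will map every well before dosing, at 60 and 100 beats per minute, to confirm continuous wavefronts and one response per stimulus. Then we will dose and repeat the same pacing sequence. The vehicle wells will show whether time under the lamp or the addition of liquid disturbs anything.

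I will have someone score the wave breaks without knowing the treatments, and we will repeat the experiment across independent differentiations so that the conclusion does not rest on one plate.

If breaks appear after the inhibitor while the vehicle wells remain smooth, the straightforward reading is the right one. I am approving the day 45 plan, and will report that outcome as an effect of the compound.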